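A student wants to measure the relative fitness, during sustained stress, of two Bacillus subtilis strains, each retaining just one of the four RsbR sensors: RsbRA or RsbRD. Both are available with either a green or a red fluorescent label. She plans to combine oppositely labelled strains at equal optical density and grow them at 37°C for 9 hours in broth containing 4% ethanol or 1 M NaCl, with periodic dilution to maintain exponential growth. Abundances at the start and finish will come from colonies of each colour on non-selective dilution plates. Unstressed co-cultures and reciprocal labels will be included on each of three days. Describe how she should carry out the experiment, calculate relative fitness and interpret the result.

I first ask what the plates count, which is viable particles, whether single cells or chains. Could unequal chaining produce a winner when growth is really equal? Shared chaining cancels in the ratio, and a constant strain difference cancels between start and finish. A false fourfold win would need a fourfold change in relative chain length under stress. Label swaps would not reveal that, but I see no particular reason for such divergence between strains differing only in their sensor. A quick look at the final mixtures under a fluorescence microscope would show it.

I also wonder about label burden, but her design handles that. With equivalent sensors, any shift would follow colour, whereas a sensor effect follows genotype through the swap.

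I would therefore go ahead as planned. She should grow the strains separately to exponential phase, mix at equal optical density, plate immediately, and split the mixture among plain, ethanol and salt broths. She should dilute into matching prewarmed medium to stay below an optical density of roughly 0.3, record every dilution, and limit ethanol evaporation. At nine hours she should vortex, plate and score a few hundred colonies per sample. For each strain, m is ln(final count per mL × cumulative dilution / starting count per mL), and relative fitness is W = m(RsbRA)/m(RsbRD). I would also report the change in ln(RsbRA/RsbRD) divided by nine hours, which behaves better if net growth in salt is small. She should average the two label orientations within each day and compare each stress with its unstressed control. W above one, in both orientations and beyond the control, means RsbRA has an advantage in that stress, and the reverse favours RsbRD. That advantage combines initial survival, adaptation and growth, and the winner may differ between ethanol and salt.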